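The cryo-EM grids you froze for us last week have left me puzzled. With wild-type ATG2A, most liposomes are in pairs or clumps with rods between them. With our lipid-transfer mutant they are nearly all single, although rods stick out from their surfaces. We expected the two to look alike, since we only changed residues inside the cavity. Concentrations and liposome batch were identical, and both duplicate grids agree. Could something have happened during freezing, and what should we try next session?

My best bet is that the mutant really does tether poorly. Mutations meant to block only transfer may also weaken ATG2A tethering, though how often is unclear. Freezing is an unlikely cause when duplicates agree, and protruding rods suggest that one end binds while the other fails to catch a second liposome. I would consider these causes, in order:

1. The substitutions distort one end of the rod, probably the N-terminal tip if they lie nearby. Compare thermal melts and limited proteolysis, and try fewer substitutions or a more central site.
2. Stable tethering needs lipid in the cavity. Suspect this if several well-folded transfer mutants behave alike.
3. The preparations differ, with clipped mutant or aggregated wild type. Check by gel and size exclusion, and use fresh peak fractions.

Before we freeze again, follow clustering by dynamic light scattering or turbidity, starting around 100 µM lipid and 50 to 400 nM protein, alongside liposomes alone. A difference in solution clears the freezing. Add proteinase K at the end, since tethered clusters should disperse and fused liposomes will not.

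Next session, we should freeze both proteins and bare liposomes with identical incubation times, then collect a few tomograms to count rods attached at one end or both. If the solution results match, we should vary blotting and compare similar ice thicknesses.

For now, this mutant cannot separate transfer from tethering, so any transfer defect or failed rescue could reflect either, even with normal expression and localisation.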